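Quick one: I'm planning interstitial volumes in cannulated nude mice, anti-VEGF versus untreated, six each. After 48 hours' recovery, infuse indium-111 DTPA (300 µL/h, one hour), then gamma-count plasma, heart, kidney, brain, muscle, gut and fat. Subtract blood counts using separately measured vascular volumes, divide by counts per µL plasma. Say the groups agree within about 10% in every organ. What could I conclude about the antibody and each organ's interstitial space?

Our calculation gives an interstitial volume only if the extravascular tracer sits in interstitial fluid at the plasma concentration. Indium-DTPA is small, stays outside cells and clears quickly, so an hour's infusion should bring us reasonably near that condition in heart, muscle and fat. Gut is probably acceptable too, provided we exclude its contents.

In brain, the blood-brain barrier keeps DTPA out almost completely. The true space is roughly 20% of the tissue, but we would calculate a few percent at most, from a small difference between total and blood counts. Both groups could agree even if their real spaces differed greatly.

In kidney, we have the opposite problem. DTPA is filtered and then concentrated in the tubules as water is reabsorbed. Subtracting blood leaves all that urine activity in our count, so the apparent volume could be several times too high, even exceeding the organ's own volume. It mainly reflects filtration and urine handling.

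We could therefore conclude that the antibody produced no large change in interstitial volume in heart, muscle, fat and probably gut at this dose and time, within the confidence intervals from six mice. That speaks to VEGF blockade only if the antibody binds mouse VEGF. For brain and kidney, we can conclude nothing about interstitial space, and should report only similar tracer exclusion and similar renal retention. To get those volumes, we would need other methods, such as tetramethylammonium iontophoresis for brain and morphometry for kidney.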